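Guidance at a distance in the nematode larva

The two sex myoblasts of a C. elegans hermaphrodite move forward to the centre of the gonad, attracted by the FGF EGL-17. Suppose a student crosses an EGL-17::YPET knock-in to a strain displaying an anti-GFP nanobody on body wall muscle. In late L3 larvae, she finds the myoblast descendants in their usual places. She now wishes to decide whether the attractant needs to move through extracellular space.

Her cross cannot settle the matter. Although this nanobody recognises YPET and traps tagged Wnt, it collects no visible EGL-17. Nobody knows why. An unchanged phenotype is informative only when the supply has demonstrably changed.

A working alternative is to make muscle compete for EGL-17 with its natural receptor. She should express a single copy of egl-15(5a) from the myo-3 promoter, with a separately translated membrane marker. The isoform matters, since 5B serves another FGF.

Three observations then follow in order. First, confocal images, corrected for gut autofluorescence, must show ligand on muscles near the source only when the receptor transgene is present. The muscles should also look healthy, as the receptor might signal. Second, she scores both myoblasts once migration should be over. Roughly half will be out of place, mainly posteriorly, because the sink leaves some ligand available. Third, she quantifies ligand inside correctly placed myoblasts and compares stage-matched controls by a Mann–Whitney test. Misplaced cells are excluded because their distance from the source would itself alter uptake.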